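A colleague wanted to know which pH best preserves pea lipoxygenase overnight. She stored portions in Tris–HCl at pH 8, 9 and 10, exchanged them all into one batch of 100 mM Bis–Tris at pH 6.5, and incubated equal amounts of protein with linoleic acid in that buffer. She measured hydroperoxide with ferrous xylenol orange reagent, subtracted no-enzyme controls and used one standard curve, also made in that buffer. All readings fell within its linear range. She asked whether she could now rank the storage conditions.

The signal from a given hydroperoxide concentration depends on the buffer and pH in which it enters the FOX reagent, even with acid in large excess. Had her reactions run in the three Tris solutions, each would have needed its own curve, since the slopes could differ about twofold.

However, she exchanged every portion into the same Bis–Tris before the reaction. All samples share one buffer, pH and product, and the standards were made in that buffer too. Her single curve is appropriate, and she can rank the storage conditions as planned.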